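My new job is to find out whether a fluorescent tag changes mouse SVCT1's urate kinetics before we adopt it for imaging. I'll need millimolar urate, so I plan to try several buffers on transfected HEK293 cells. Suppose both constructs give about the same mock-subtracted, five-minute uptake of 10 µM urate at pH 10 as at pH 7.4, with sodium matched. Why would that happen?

I should confirm that the cells stay intact and the pH holds, then take advantage of the result. Mouse SVCT1 can tolerate brief alkaline assays, and urate's ionisation alone doesn't predict uptake.

Nobody knows the cause. The protein might be indifferent to alkali, or weaker binding might be offset by faster turnover. Equal tracer rates show only a similar Vmax/Km, so I can't claim Km is unchanged.

If those checks pass, I'll run both curves at pH 10, where millimolar urate dissolves, and label the constants and my verdict on the tag with that pH.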